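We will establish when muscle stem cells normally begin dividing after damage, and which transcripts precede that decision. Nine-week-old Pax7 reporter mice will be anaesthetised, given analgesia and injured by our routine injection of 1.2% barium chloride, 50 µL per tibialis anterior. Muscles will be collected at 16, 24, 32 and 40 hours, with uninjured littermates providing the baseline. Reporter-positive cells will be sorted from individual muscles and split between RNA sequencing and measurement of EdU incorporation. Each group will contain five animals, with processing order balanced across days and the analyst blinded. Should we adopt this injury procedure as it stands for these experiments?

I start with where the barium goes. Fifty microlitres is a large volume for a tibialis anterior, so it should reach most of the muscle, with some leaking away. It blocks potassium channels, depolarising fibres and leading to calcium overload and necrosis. The stem cells sit on those fibres, so flooding the muscle exposes nearly all of them too. Whether that matters depends on when we look. After a week or a month, survivors have had time to replace any losses. Here every sample is taken between 16 and 40 hours, and the timing of first division is itself the result.

That gives me reason to distrust a dose chosen for routine regeneration, but it takes experimental results to say what actually happens. At 50 µL, most satellite cells are gone by 18 hours, and the remainder divide later than after 10 µL. The smaller volume still costs half or more of them. By day four proliferation is similar, so 50 µL remains reasonable for late endpoints needing complete fibre damage.

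In this experiment it would make activation look slow and leave very few cells to split between sequencing and EdU. Blinding and balanced processing cannot help, because every injured group shares the bias.

I would inject 10 µL of 1.2% barium chloride instead, spread along the muscle with a microsyringe. Since this rests on limited evidence, I would pilot it at 18 and 48 hours against uninjured mice, checking cell numbers and the extent of damage. The final time course should give cells per muscle beside each EdU fraction.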